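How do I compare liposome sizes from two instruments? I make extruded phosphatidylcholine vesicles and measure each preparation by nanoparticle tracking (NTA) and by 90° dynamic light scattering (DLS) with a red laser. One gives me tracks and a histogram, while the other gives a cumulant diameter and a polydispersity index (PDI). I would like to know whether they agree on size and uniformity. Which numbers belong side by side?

NTA follows vesicles individually, so it weights by number, whereas DLS weights by scattered intensity. Leave that difference in place. Thin-shell conversion of NTA to intensity hardly helps the means and typically puts the relative variance about 40% below the PDI, so broad samples can look uniform.

Instead, estimate the number fractions pᵢ at diameters dᵢ by iterative maximum likelihood. Compare m = Σpᵢdᵢ with the cumulant diameter, and Σpᵢ(dᵢ − m)²/m² with the PDI. As an empirical guide, m runs 0–20% lower and the widths agree within about 0.05. Judge uniformity from both widths.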